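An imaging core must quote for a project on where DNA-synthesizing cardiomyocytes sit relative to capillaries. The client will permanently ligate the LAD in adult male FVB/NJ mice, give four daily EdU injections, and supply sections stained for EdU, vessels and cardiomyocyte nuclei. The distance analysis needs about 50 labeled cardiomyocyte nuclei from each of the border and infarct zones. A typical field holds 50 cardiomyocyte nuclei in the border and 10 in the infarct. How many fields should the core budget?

Each injection labels briefly, so the positive fraction p depends on the dosing days. With n nuclei per field, F fields yield Fnp positives, giving F = 50/(np). Here p peaks around days 12–15, at only about 0.005 in the border and 0.02 in the infarct. That requires 200 and 250 fields. First-week dosing cuts p roughly tenfold or more, demanding thousands. The quote should therefore specify injections on days 12–15 and harvest on day 17. These rates rest on limited evidence, so verify p in the first hearts.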